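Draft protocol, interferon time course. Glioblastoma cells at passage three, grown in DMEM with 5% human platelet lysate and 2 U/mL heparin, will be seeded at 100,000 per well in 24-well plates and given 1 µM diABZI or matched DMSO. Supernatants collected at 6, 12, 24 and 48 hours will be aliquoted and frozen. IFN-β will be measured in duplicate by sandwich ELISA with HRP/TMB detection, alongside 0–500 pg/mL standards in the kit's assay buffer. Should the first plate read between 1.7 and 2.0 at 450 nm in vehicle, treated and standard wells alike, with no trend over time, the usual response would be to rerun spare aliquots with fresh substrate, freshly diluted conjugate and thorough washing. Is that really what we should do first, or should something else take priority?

The standards are the most informative wells on such a plate. They contain kit buffer and have never met the cells or their medium, yet even the zero would read as high as the 500 pg/mL standard. The cause would therefore have to be something that all the wells share.

Human platelet lysate is a tempting suspect, because it can contain antibodies that bridge the capture and detection reagents, and heparin can interfere with some immunoassays. Neither is present in the standards, so neither explains the pattern. The same reasoning excludes constitutive interferon secretion, a DMSO effect or contaminated cultures as the main cause. Genuinely high IFN-β might flatten the sample readings, but it could not raise the zero standard. A mistake in the standard dilutions fails for the converse reason, since it would not make every supernatant read alike.

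What remains is signal generated independently of analyte. Oxidized or contaminated TMB, overconcentrated conjugate and conjugate left by poor washing can each produce it, and the usual response addresses all of them. Inadequate blocking or a faulty plate lot is also possible, but is less likely with a commercial kit and would become the next suspect if fresh reagents failed. A reader fault would be apparent from high readings in wells that were not visibly yellow.

Such a plate would say nothing about whether diABZI worked, so it would give no reason to change the medium or repeat the cultures. A matrix effect could be hidden under the background, but nothing here suggests one, and it could not be assessed until the assay worked. Because the supernatants are aliquoted, a repeat also needs no extra freeze and thaw cycle.

The usual response is, with high confidence, the right first step. Rerun with fresh substrate, freshly diluted conjugate and thorough washing, confirming on a strip of standards that the zero is low and the curve rises before thawing the spare aliquots.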